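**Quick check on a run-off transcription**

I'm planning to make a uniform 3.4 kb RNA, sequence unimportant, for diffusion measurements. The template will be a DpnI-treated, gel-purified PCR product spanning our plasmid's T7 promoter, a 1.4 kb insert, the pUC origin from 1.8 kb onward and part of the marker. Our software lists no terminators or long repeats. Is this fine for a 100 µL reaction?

**Best answer**

Carryover of circular plasmid would be the standard objection, and DpnI plus gel purification answers it. What remains is your reliance on an annotation to vouch for a long piece of borrowed DNA. Software finds patterns it has been taught, whereas an enzyme may stop at others, however clean the template.

The pUC origin is one such place for T7 polymerase, probably because something in it works like a terminator. Roughly half the molecules can end there, though direction and conditions may matter. Yours would be around 2 kb and would push the apparent diffusion coefficient upward.

Redesign so that the template ends before the origin. You are 1.6 kb short, so clone at least that much extra DNA into the insert and place a new reverse primer 3.4 kb from the start. Verify that there is still only one T7 promoter, and scale up after a DNase-treated trial gives one band under denaturing conditions.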